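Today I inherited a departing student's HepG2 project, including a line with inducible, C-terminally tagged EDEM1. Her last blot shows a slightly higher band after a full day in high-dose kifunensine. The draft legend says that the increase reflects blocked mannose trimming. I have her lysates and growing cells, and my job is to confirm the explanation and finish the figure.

What would have to be true for that legend to hold? Stripping the N-glycans should erase the difference. With overexpressed EDEM1 treated this long, it may not, although I don't know how general that behavior is. Measuring the shift more precisely won't help, since EDEM1's slowly removed signal sequence would weigh a few kilodaltons, as would the mannoses.

The essential job is therefore one gel of denatured control and treated lysates, each with and without PNGase F. I'll load the digests side by side and make sure they went to completion. Whatever separation disappears is approximately the glycan contribution. Any that remains means rewriting the legend.

In that case I'll test for a retained signal anchor. I'll hold microsomes in 0.1 M sodium carbonate, pH 11.5, on ice for 30 minutes, then ultracentrifuge through a sucrose cushion. Calreticulin should be released and calnexin should pellet. Anchoring predicts proportionally more pelleted EDEM1 after treatment. Aggregates pellet too, so I'll separately check solubility in 1% Triton X-100. Signal retention stays a hypothesis until I have direct N-terminal evidence.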